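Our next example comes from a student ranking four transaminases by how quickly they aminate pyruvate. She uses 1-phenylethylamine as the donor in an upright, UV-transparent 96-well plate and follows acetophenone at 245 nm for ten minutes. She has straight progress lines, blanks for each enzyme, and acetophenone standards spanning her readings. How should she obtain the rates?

A hasty ranking from final absorbances would count the proteins' own UV absorption as product, so use slopes. Does she also need special plate handling? With 2-(4-nitrophenyl)ethan-1-amine she would, because that donor gives an opaque red suspension. You then shake the plate inverted and always read through the same adhesive film, where the solid collects transparently. But her donor gives acetophenone, which stays dissolved at assay concentrations. There is nothing to collect, and her upright readings stand. She should subtract each blank's slope, divide by the calibration slope, and compare rates per milligram of enzyme.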